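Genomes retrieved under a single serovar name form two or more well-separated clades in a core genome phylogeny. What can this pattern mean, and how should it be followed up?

Most often it means that the serovar is polyphyletic. A serovar name describes surface antigens, whose genes can move by recombination, so unrelated lineages can share one. Salmonella Newport and Kentucky are familiar examples. Other possibilities are incorrect labels, distinct serovars with similar formulas, or one lineage that is deeply divided or unevenly sampled.

1. Check assembly size, contig count and contamination, especially on long branches. Clades that follow sequencing project or platform deserve suspicion.

2. Find out whether the original names were submitted or computed, and retype everything with SISTR and SeqSero2, since stored calls may not reproduce even with the same program. A clade that consistently types as something else is probably mislabelled. SISTR's cgMLST label may still give the original name, because it reports the nearest reference, whose antigens can differ.

3. Assign sequence types and cgMLST clusters, and compare them with EnteroBase to see whether the lineages are already known.

4. Rebuild the tree with an outgroup and other serovars, including any suggested by retyping. If other serovars fall between your clades with good support, the name covers separate lineages. If your clades remain sisters, it may be one structured lineage.

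5. Compare fliC, fljB and the O antigen cluster between clades and with serotyped references. Relabel a clade when retyping, antigen gene trees and genome clustering agree on another serovar, and confirm representatives with antisera if the result matters.

If the split is real, analyse each clade separately with its own close reference, and report the lineage alongside the serovar name. Pooling them inflates SNP distances and can confound associations with host or resistance.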